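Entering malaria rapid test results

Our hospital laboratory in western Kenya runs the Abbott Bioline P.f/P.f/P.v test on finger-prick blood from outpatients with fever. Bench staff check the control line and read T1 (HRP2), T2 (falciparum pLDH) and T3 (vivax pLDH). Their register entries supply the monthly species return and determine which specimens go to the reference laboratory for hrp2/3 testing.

1. Enter T2 alone as "malaria positive, species unresolved", never as provisional falciparum. Malariae and ovale seem usually to give this same pattern.
2. Take a blood spot and report immediately, because treatment covering falciparum must not wait.
3. Request four-species PCR before counting the case as falciparum or investigating deletions. This avoids inflated totals and identifies ovale patients who may need relapse prevention.
4. Log each PCR result beside its line pattern and review the log regularly. Experience varies among laboratories, so we must check whether the cross-reaction occurs here.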